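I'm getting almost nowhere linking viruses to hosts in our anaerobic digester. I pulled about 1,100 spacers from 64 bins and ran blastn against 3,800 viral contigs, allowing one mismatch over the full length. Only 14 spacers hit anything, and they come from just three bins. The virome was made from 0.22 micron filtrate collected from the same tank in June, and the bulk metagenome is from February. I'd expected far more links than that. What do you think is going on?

Most likely, your spacers and virome represent different viral populations. Spacers record past infections, digester viruses can turn over within four months, and filtrate misses integrated prophages and viruses attached to solids. Your 1.3% hit rate is low but plausible, since a few percent is common with strict matching.

Check the search first, though, because blastn defaults to megablast, whose 28-base seed misses most spacers with a central mismatch. Rerun with -task blastn-short -word_size 7 -dust no -evalue 1, counting unaligned bases as mismatches. Keep zero or one mismatch for confident links, and accept two or three provisionally when several spacers agree. If hits from a short array keep failing at one end, check whether its spacers share a block of bases there. That is probably misassigned repeat, so trim it and search again.

Next, identify viruses in the February assembly with geNomad and search those, masking CRISPR arrays to avoid self-hits. A higher hit rate would point to timing or filtration.

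You are probably also missing spacers, because arrays assemble and bin poorly. Recover more from unbinned contigs and from reads with Crass, assigning them to hosts only where the repeat is specific to one bin.

If links remain scarce, add iPHoP predictions and prophages with host flanks, which also cover hosts lacking CRISPR. Next time, prepare both fractions from one sample, and consider Hi-C if you need current associations.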